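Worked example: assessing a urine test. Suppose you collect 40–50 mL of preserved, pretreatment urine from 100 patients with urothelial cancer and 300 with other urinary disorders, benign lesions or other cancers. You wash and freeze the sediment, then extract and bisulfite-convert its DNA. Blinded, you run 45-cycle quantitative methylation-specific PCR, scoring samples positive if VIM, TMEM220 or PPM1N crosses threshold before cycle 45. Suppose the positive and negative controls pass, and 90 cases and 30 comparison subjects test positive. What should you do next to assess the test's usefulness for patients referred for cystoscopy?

Let's put the table on the board. We have 90 true positives, 10 false negatives, 30 false positives and 270 true negatives, so sensitivity and specificity are both 90%. The likelihood ratios are 9 for a positive result and about 0.11 for a negative one.

Should we worry that accepting any of three markers, as late as cycle 45, accumulates false positives? It can, but our measured 10% already includes all of that accumulation. A single marker would have to shed false positives while keeping nearly every detected cancer to serve us better. Tumours vary in methylation and missed cancers are the costlier error, so we have no reason to abandon the rule.

What matters more is whether our assembled groups resemble a referral clinic. Our positive predictive value of 75% reflects a cancer prevalence of 25% that we chose. At an illustrative 10% prevalence, 1,000 referrals would give 90 true positives, 90 false positives, 810 true negatives and 10 missed cancers. Positive predictive value would be 50% and negative predictive value about 98.8%. Sensitivity could also fall if referrals include more small, low-grade tumours that shed few cells.

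So we lock this promising assay and its scoring rule, then validate it prospectively in an independent, consecutive series of patients referred for cystoscopy. We collect urine beforehand and give everyone the standard work-up, with histology of lesions and upper-tract imaging as indicated. We then report predictive values, invalid samples and sensitivity by stage and grade, compare with cytology, and weigh cystoscopies avoided against cancers missed.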